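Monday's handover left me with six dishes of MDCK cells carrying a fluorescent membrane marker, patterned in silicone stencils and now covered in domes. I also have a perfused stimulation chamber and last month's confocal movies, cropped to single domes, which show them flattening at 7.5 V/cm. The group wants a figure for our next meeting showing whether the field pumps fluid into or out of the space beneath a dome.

What worries me is the tissue outside those crops. A field this strong drives collective migration, or electrotaxis, and a moving sheet probably makes the dome's rim fail. The domes could be flattening despite inward transport. More movies would repeat that error, and wider ones would only reveal it. I have to stall the sheet and verify that it has stalled around each dome I use.

First, I will titrate the PI3K inhibitor LY294002 on flat monolayers at 7.5 V/cm, aiming for near-zero velocity along the field. About 25 µM should be close. I will not add extra for safety, because 50 µM can reverse migration. Blebbistatin will not do, since it relaxes the wall and can itself increase swelling.

Second, I will peel off the stencils, which can soak up the drug, preincubate for one hour, and put the same concentration in the perfusate.

Third, I will run four groups: field and sham, each with and without inhibitor. The schedule is one hour of baseline, four of stimulation and three of recovery.

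Fourth, I will collect 1 µm slices at least every ten minutes, including the neighboring monolayer, and divide each lumen's volume by its baseline.

Fifth, I will measure velocity around each dome. I will fix a cutoff from sham motion before seeing volumes and apply it to all groups. Only domes below it enter the transport estimate, and the others get their own panel.

The key comparison is between stalled, stimulated domes and drug-treated shams. I expect inflation, as in cysts, because the field seems to fill a lumen whichever cell surface lines it. On a plot of volume change against local speed, shrinkage should turn into growth toward the slow end. I will also test whether ouabain, bumetanide or CFTR inhibition reduces that growth. If domes still shrink, I must exclude residual movement and leaks before calling it outward transport.

The caption will state direction only. This approach rests on one cell line and one inhibitor that might itself alter transport, and rim failure remains a hypothesis.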